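A dark mitochondrion is easily misread as one where two proteins never meet. When partners in a leaf carry complementary pieces of a fluorescent protein, swapping the pieces can remove the mitochondrial signal while plastids still glow, possibly because a targeting signal is covered.

A correct mass can be similarly reassuring in NMR. On a carrier protein's flexible arm, one label behaves well while its near twin restricts motion, probably by docking on the protein. Both labelled molecules pass one check while being altered in another respect.

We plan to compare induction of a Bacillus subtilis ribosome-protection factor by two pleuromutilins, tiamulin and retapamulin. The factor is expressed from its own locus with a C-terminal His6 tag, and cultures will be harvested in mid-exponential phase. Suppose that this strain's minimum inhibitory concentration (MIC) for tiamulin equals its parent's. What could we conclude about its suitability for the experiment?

Here too, one test is being asked to vouch for a labelled molecule, although attachments can disturb some contacts and spare others. Tiamulin is the glowing plastid, and retapamulin the compartment not yet examined. Despite the drugs' shared binding site, retapamulin resistance can be eightfold lower. Contact between the tagged end and the ribosome may be responsible, but the selectivity is unexplained. Declaring the tag harmless would risk comparing growing cells with arrested ones.

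The result clears the strain for tiamulin only. Before proceeding:

1. Test parent, tagged strain and knockout together on both drugs, in twofold steps from the knockout's MIC to twice the parent's.
2. Divide parent MIC by tagged MIC for the loss, and tagged MIC by knockout MIC for the protection retained.
3. Keep the reporter despite some loss if protection is clear on both drugs. Redesign it if it approaches the knockout.
4. Set exposures from the tagged strain's own MICs.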